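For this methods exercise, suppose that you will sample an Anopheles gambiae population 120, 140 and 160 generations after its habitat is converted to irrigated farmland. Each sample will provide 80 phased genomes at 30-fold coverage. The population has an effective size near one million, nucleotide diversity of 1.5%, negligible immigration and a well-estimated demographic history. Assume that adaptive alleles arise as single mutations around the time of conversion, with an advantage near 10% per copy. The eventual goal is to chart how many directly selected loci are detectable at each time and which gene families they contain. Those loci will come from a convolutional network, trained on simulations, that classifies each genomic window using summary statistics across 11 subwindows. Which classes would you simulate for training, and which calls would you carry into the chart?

My first thought is the familiar set of neutral, hard, soft, hard-linked and soft-linked classes. But those usually represent completed sweeps, so I need to know how far these alleles will have risen.

A new mutation starts as one copy among two million. Those that escape early loss get a head start, behaving as though they began with roughly 1/(2 × 0.1) = 5 copies. The starting log odds are then ln(5/2,000,000) ≈ −12.9, increasing by ln(1.1) ≈ 0.095 per generation.

At generation 120, I get −12.9 + 120 × 0.095 = −1.5, a frequency of 1/(1 + e^1.5) ≈ 18%. Each further interval adds 20 × 0.095 = 1.9, giving 1/(1 + e^−0.4) ≈ 60% at generation 140 and 1/(1 + e^−2.3) ≈ 91% at 160. Individual loci will scatter widely, but most sweeps will be unfinished.

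That matters because a partial sweep leaves one long haplotype among otherwise diverse chromosomes. A network trained only on fixation could call it neutral, soft or linked, and my chart could then mostly track growing resemblance to the training set. Results differ between labs, though, on how often such networks miss partial sweeps and which label they give them.

Do I need soft sweeps? The large, diverse population suggests them, but the stated single origins rule them out. Negligible immigration disposes of introgression, and the known demography can go into every simulation. I cannot dismiss linkage, because strong selection distorts neighbouring windows, which would add false loci and irrelevant gene families.

I would therefore simulate five classes: neutral, partial hard sweep in the central subwindow, completed hard sweep in the central subwindow, and a linked class for each sweep type with the selected site off centre. Partial sweeps would span the frequencies from stochastic trajectories at the three sampling times, while completed sweeps would cover the fastest loci.

Into the chart go both partial and completed central calls, with adjacent calls merged into one locus and gene families treated as candidates wherever a locus spans several genes. I am confident that partial sweeps will dominate, and I expect detections to rise over time, though I am much less sure of the power at generation 120.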